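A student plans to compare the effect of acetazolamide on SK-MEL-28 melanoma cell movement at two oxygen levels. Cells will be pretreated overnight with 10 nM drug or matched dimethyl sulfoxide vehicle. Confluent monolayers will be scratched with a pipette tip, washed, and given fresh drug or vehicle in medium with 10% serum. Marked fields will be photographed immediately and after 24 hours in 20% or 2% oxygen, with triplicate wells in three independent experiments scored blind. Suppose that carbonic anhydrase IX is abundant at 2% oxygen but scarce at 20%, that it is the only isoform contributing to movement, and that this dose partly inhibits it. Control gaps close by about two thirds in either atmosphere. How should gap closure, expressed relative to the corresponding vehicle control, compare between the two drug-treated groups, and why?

A scratch assay measures the area covered by cells, so it responds to division and cell loss as well as movement. Could acetazolamide slow closure by killing cells? It would have to remove a substantial fraction, preferentially in low oxygen, to produce a convincing difference. That is unlikely at 10 nM, far below concentrations associated with nonspecific toxicity, and 2% oxygen is mild enough that survival should not hinge on full carbonic anhydrase IX activity.

Division in 10% serum deserves a thought too. However, confluent cells will manage roughly one doubling at most in 24 hours, and partial inhibition of this enzyme in buffered medium should barely alter that rate. If the enzyme played no part in movement, I would therefore expect both treated groups to sit close to their vehicle controls.

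Under your assumptions, relative closure should be lower at 2% oxygen, while staying near 100% of vehicle at 20%. Hypoxic cells have abundant enzyme supporting the pH regulation that aids protrusion and adhesion, whereas the others offer little target. The reduction should be partial, because inhibition is partial and the enzyme takes hours to accumulate. Equal control closure does not imply equal reliance on it, and the remaining open gap leaves room to see the difference.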